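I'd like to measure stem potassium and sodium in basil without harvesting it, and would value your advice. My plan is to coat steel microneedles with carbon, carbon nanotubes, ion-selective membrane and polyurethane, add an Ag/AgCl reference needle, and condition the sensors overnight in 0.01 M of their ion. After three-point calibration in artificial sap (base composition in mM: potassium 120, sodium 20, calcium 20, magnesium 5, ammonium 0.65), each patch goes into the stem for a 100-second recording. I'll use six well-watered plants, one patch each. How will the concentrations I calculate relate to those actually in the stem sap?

I first wonder whether the proteins, phenolics and organic acids missing from your standards could shift the response. At roughly 59 mV per decade, 1 mV means about 4% in concentration, so a 20% error needs nearly 5 mV. Potassium and sodium bind organic acids weakly, and your standards have a plausible ionic strength, so activity corrections should largely cancel. Fouling through polyurethane should be small over 100 seconds, whereas the membranes typically respond within tens of seconds. Potentiometry also consumes essentially no ions, so even a thin film of sap won't be depleted. I don't expect a large bias here.

Next I consider the reference. If you use chloride salts, your artificial sap contains about 190 mM chloride, against perhaps a few tens in the stem. Bare Ag/AgCl would shift by roughly 35 to 60 mV and make both ions read four to ten times too low. The usual solid-state construction, with a chloride-loaded coating such as NaCl in polyvinyl butyral, largely removes this dependence. I'd confirm that yours has one and holds steady against a conventional reference between 10 and 200 mM chloride.

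Then I ask which fluid wets the needles. Insertion ruptures cells, mixing their contents with extracellular fluid. That mixture should resemble expressed stem sap, with potassium of the order of 100 mM, whereas pure xylem fluid often contains ten times less or lower. Your standards suit the former, so this matters only if you want xylem concentrations.

With a properly coated reference, I expect your calculated values to approximate local bulk stem sap, to within roughly 10 to 20%, with sodium less certain if it is very low. Bracket the expected concentrations, calibrate at plant temperature, use the settled end of each recording and recheck a standard after withdrawal.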